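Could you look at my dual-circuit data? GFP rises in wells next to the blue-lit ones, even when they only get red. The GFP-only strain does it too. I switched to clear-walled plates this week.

Blue light is almost certainly leaking through the clear walls. The GFP-only strain doing it too rules out crosstalk from the red circuit.

1. Go back to opaque plates, ideally black with clear bottoms, and use a black mask and foil seal to block light crossing below or above the wells.
2. Check for readout bleed, which clear plates also allow, by moving affected cultures into a black plate and rereading. If they stay high, they really were induced.
3. Confirm the fix with the GFP-only strain at increasing distances from one blue well, against a foil-wrapped dark plate.

If you must use clear plates, run each blue dose on its own plate. Repeat this week's runs, since even the blue wells got extra light from their neighbours.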